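When does being in the same place mean belonging? I've been reading about simulations of calcium at membranes. Water mingles with lipid headgroups, so bound ions and fully hydrated ones can sit at equal depth. A depth profile lumps them together, and only counting direct lipid contacts reveals the binding. I take from this that a shared address can hide two populations.

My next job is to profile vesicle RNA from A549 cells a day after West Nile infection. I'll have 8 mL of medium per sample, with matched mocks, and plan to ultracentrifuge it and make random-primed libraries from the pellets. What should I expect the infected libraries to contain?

My only criterion for membership is where something ends up, so anything else arriving there will be counted. The pellet is my depth profile, vesicle cargo is the bound calcium, and virions are the bystanders. I expect viral reads to consume depth, and any virion-associated host RNA to masquerade as induced cargo.

Unlike the modellers, I can't sort things out afterwards, since a host read doesn't reveal its carrier. I need the particular fact that virions succumb to heat more readily than vesicles. I'll add 1 U/mL RNase A to clarified, detergent-free medium, hold it at 56°C for an hour, spin at 3,000 × g for 15 minutes, and precipitate the supernatant. Mocks get the same. Heating without enzyme would leave residual viral RNA despite removing infectivity, so my pilot needs both RT-PCR and plaque assays.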